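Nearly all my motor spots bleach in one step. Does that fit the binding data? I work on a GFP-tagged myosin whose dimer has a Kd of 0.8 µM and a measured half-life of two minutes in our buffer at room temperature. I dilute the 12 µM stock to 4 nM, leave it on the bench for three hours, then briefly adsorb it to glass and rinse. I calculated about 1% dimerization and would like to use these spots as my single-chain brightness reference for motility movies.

Yes, your calculation is appropriate. It would be misleading if you imaged soon after diluting a concentrated stock, while dimers formed in that stock were still present. That effect can make weakly dimerizing motors usable in motility assays at nanomolar concentration. Your three hours on the bench amount to ninety measured half-lives, however, so the sample has reached equilibrium.

You can proceed in the usual way.

1. Find the free monomer concentration from M = (Kd/4)(√(1 + 8C/Kd) − 1). With total chains C = 4 nM and Kd = 800 nM, M is 3.96 nM.
2. Find the fraction of chains in dimers from f = 1 − M/C. This is about 1%, as you found. The leftover contribution from the stock has been halved ninety times and needs no correction.
3. Convert chains to spots. Each dimer puts two chains in one spot, so the expected fraction of dimeric spots is f/(2 − f), or about 0.5%, provided both forms stick equally well. Dark GFP molecules will make two-step bleaching rarer still.
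4. Analyze well-separated spots. Chance overlaps can easily outnumber real dimers at this level, so shorten the adsorption time if the field is crowded.
5. Keep the traces with one clean bleaching step, subtract local background, and measure the intensity before the step. Correct for uneven illumination, and use the resulting distribution as your single-fluorophore reference.
6. Match laser power, exposure, illumination angle and buffer to the motility movies. Remember that in TIRF a motor on top of an actin bundle may look dimmer than one on the glass.

Single-step bleaching alone would not prove that every spot is a monomer, because a dimer with one dark tag looks the same. Here the independent binding data also predict almost entirely monomers, so the straightforward reading is sound and your preparation can stay as it is.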